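# Selecting Phaeodactylum APT knockouts on 2-fluoroadenine

## Fresh knockouts need adenine

In Phaeodactylum tricornutum, disrupting both alleles of adenine phosphoribosyltransferase (APT) confers resistance to 2-fluoroadenine (2-FA). After electroporation of an APT-targeting Cas9 ribonucleoprotein and one day of recovery, adding 5 µg/ml adenine to half-salt L1 plates containing 2-FA greatly increases the number of resistant colonies. Without it, expect to lose nearly all of them, which can make successful editing look like failed delivery.

Omitting adenine seems sensible, because knockouts lack the enzyme that salvages it and wild-type cells barely grow on that dose. Neither fact predicts how freshly edited cells fare on 2-FA.

The mechanism has not been shown. Adenine may reduce 2-FA toxicity through other purine pathways. Alternatively, it may compete with the drug for leftover APT protein, in which case longer recovery might reduce the benefit. Add it either way.

## From electroporation to genotype

1. Let electroporated spheroplasts recover without selection. A workable starting point is 16 to 24 hours in 10 ml of L1 medium.
2. Plate on half-salt L1 agar with 10 µM 2-FA and 5 µg/ml adenine.
3. If you co-deliver an episome, select it on separate plates without 2-FA. Use less adenine there, since 5 µg/ml inhibits cells with intact APT. Adenine at 1 µg/ml has little effect on wild-type growth and is workable with 100 µg/ml nourseothricin.
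4. Grow at 18 °C with 16 hours of light daily, allowing about two weeks for colonies.
5. Genotype both APT alleles by allele-specific PCR and sequencing. Some alleles may give no readable result, possibly because of large deletions. Treat those as unconfirmed.

## Checking the selection plates

Split one transformation and a guide-free control across 2-FA plates with and without adenine, then genotype several colonies. If adenine yields more edited colonies and controls stay clear, keep it. If yields match, it is optional. If controls grow or colonies are unedited, check the 2-FA batch and plating density. If all plates are empty, check delivery and viability.

## Where to use adenine

The benefit is known for strain CCAP 1055/1 with one guide. It is not established for longer recovery, other delivery methods or other strains, so run the check when changing these.

Use ordinary medium without adenine for routine wild-type cultures and for antibiotic selection that involves no APT editing. For selecting freshly edited APT knockouts on 2-FA, include 5 µg/ml adenine by default, even if you cannot run the check.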